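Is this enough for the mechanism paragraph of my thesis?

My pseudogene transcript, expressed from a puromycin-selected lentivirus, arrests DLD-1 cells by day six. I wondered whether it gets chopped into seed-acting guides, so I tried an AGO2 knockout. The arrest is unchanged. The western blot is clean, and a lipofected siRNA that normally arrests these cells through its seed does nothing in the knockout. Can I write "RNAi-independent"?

Not yet. For now, write "Ago2 is not required in these cells, and RNAi remains possible."

Your control was lipofected, whereas your transcript is made continuously. An Ago2 knockout can ignore a transfected siRNA yet respond to expressed shRNAs. Seed repression doesn't involve slicing, so the other Argonautes can do it.

Put at least two known seed-acting shRNAs and a scrambled hairpin into comparable lentiviruses. Use the same puromycin schedule and day-six readout, check expression, and compare everything with its negative control in the same genotype.

Then look at the hairpins first. If the knockout rescues them but not your pseudogene, you have evidence against RNAi. If they still work, this knockout can't settle the question either way. You would then remove Ago1 and Ago3 as well, repeat the controls and measure Ago4, since even a triple knockout may retain RNAi.

The evidence for this mismatch is narrow and other labs' results are mixed, so let those hairpins tell you whether it applies to your clone.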